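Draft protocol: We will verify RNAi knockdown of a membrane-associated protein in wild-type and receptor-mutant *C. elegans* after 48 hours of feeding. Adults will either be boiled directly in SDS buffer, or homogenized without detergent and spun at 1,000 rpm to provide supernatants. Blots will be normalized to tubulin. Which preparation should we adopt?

Comments: The second measures only what survives a separation. Selective losses distort what remains, as when seawater filters miss the smallest microbes and skew a community survey.

Here the spin would remove membrane-bound protein, so a strain that pellets more could seem better depleted if the remaining bands are compared across strains. Even 1,000 rpm can create an apparent twofold loss between genotypes, and tubulin won't correct it. Adopt direct boiling, and treat any clearing as fractionation.

1. Boil about 100 adults in 60 µl of SDS buffer, and load 25 worms' worth uncleared.
2. If you also spin homogenates, resuspend each pellet to its supernatant's volume and load equal volumes.
3. Calculate knockdown from the uncleared lanes, against each strain's own control RNAi.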